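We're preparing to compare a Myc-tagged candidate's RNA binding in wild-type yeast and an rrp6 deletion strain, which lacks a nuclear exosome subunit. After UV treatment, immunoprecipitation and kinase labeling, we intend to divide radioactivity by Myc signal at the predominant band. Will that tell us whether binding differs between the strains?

It won't by itself. The predominant band may bind yet label poorly, and a minor, slower species can carry the radioactivity, though that observation is qualitative and confined to one protein. Match film to Myc staining on the same membrane, testing every species against untagged and unirradiated lanes for both strains. Rule out cleavage in the extract, especially for smaller species, using direct denaturing lysis alongside a lysate time course. If a form's no-UV input level and label rise together in the mutant, report a correlation, since RNA availability may also differ.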